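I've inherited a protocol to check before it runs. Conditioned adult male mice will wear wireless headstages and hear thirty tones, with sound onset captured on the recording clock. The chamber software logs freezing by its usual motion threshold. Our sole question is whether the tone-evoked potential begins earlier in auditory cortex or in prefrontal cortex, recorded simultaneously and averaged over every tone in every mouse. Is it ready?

The freezing log catches my eye, because it treats stillness as fear in an animal with hardware to hold up. Mice can rest a wireless device on the floor or wall, probably because of the load, and then neither a program nor a person can reliably tell rest from freezing. Ours may well do so, and the log may run high.

To affect our answer, though, those labels would have to enter the analysis. They select no mice, exclude no trials and define no time zero. Latency runs from sound onset, and both regions are sampled in the same animal at the same moment, whatever its posture. I could scramble the freezing column and get identical latencies.

We're making no claim about freezing, so I'll run the protocol unchanged and compare the tone-aligned averages.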